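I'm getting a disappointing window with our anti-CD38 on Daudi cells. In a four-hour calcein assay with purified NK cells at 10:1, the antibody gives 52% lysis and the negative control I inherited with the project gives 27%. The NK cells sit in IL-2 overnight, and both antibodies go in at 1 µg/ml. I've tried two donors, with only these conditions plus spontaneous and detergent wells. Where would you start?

I'd start with NK cells plus Daudi and no antibody. Most of that 27% is probably natural killing, because Daudi lack surface HLA class I and IL-2 makes NK cells much better at killing them. Add a known irrelevant human IgG1 and the inherited control alongside.

- If all three give about 27%, the effectors are responsible. Rest them overnight without IL-2 and try 5:1, 2.5:1 and 1:1.
- If only the inherited control is high, find out what it is. An Fc-weakened anti-CD38 can retain activity at 1 µg/ml, and a supposedly irrelevant antibody may bind Daudi or be aggregated. Switch to the clean IgG1.
- If background falls but the window stays small, suspect fratricide, since NK cells also express CD38. Coat the Daudi for 20 to 30 minutes and wash before adding effectors.

You can fit the controls, ratios and IL-2 comparison on one plate. Check that spontaneous release is below about 30% of maximum, and shorten to two or three hours if it isn't. Then titrate the antibody tenfold from 10 µg/ml to 0.1 ng/ml under the best condition, with daratumumab or rituximab as a positive control.

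If Daudi remain too sensitive, Raji are CD38 positive, express class I and usually give less background.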